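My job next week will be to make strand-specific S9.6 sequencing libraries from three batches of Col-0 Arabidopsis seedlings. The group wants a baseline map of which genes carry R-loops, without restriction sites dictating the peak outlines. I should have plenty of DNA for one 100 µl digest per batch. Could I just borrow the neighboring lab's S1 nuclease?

I need to lose the restriction-site bias without losing the map. Mung bean nuclease followed by sonication does that in Arabidopsis, with strong strand specificity. Borrowing S1 is tempting, since both enzymes chew single strands, but at this recipe's dose its map resembles the restriction-based one far less. I don't need an explanation for that to choose.

Three digests at 5 U per 100 µl come to 15 U. They'll sit overnight at 37 °C, then I'll extract with phenol-chloroform and sonicate to about 250 bp for the pull-down. I'm ordering mung bean nuclease today.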